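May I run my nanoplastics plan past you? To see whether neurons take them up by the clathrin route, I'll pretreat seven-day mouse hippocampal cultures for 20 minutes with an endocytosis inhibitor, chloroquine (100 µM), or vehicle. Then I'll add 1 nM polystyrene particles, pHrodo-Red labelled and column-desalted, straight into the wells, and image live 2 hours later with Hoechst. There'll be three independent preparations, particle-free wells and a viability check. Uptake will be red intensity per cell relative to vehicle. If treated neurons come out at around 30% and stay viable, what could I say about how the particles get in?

Your signal is the number of particles inside multiplied by the brightness of each, and pHrodo's brightness depends on acidity. That matters because chloroquine is a weak base that enters acidic compartments, becomes trapped and raises their pH. At 100 µM it accumulates there to many millimolar, and the pH rises within minutes. Your 20-minute pretreatment is ample, and since you add particles straight into the wells, the drug stays for the full two hours. The medium holds far more than the cells can absorb, so it won't run out.

How much dimming would that give? Late endosomes and lysosomes normally sit around pH 4.5 to 5.5, and this dose could push them to roughly 6 to 7. With a dye midpoint near 6.5, a rough estimate is that each particle keeps a quarter to three quarters of its brightness. Your 30% requires about a threefold drop, so dimming could explain much or all of it with uptake unchanged. The neurons could remain viable throughout, and neither particle-free wells nor desalting would reveal the effect.

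Chloroquine also disturbs endosomal trafficking and receptor recycling broadly, so even a real fall in uptake wouldn't single out clathrin. If you had chlorpromazine in mind, that is the more usual clathrin inhibitor, though it too is a weak base with side effects.

You could say that chloroquine reduces the acid-dependent fluorescence by about 70%, most likely in large part by neutralising the compartments, but you couldn't say how the particles enter. I would use a pH-insensitive label, separating internal from surface particles by quenching or confocal sectioning, and block clathrin by AP-2 or clathrin knockdown, with transferrin uptake confirming the block. As a quick check, load untreated neurons for two hours, wash, and then add chloroquine. A fall in signal within minutes would show dimming of particles already inside.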